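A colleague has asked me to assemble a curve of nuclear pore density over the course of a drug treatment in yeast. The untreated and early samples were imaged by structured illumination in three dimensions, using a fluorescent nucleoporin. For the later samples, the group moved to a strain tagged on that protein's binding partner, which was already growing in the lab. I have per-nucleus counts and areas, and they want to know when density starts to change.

Joining these points could put a false step exactly where the strain changed. Binding partners, however alike in brightness, can return reliably different pore counts. I will ask for the whole time course in one strain, with untreated, stage-matched cells in each experiment. My curve will show density divided by that experiment's untreated mean, across independent repeats. If they prefer the newer marker, it needs a replicated wild-type baseline of its own, taken alongside the earlier strain. Should they run both strains throughout, I can compare the two normalized curves to confirm the trend.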